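Microscopists tend to assume that overlap in a super-resolution image means shared residence. But two kinds of membrane pit, caveolae and clathrin pits, often sit so close that a protein on one is scored on the other. Staining both reveals which overlaps are doubtful.

Someone measuring delivery into an epithelial sheet can be similarly misled by stray cells resting on top. These take up the reporter and join the total, unless side views separate the layers. Either way, an unrecorded neighbour donates its signal to the target.

**Exercise**

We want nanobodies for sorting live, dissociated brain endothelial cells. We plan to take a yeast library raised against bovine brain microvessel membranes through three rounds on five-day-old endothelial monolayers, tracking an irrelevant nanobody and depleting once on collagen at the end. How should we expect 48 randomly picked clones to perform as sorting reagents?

**Solution**

Selection scores attachment anywhere in the well, and unresolved neighbours make a target look more popular than it is. The counterpart of the second pit, or the stray cell, is the extracellular matrix around the monolayer. Because microvessel membranes can carry matrix, clones against it may start in the majority. Expect encouraging recovery over the irrelevant nanobody, but possibly many clones that stain dissociated cells poorly. The collagen step probably won't catch most, and the exact share cannot be predicted.

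Imaging lets one discount a neighbour afterwards, whereas selection propagates it, so intervene early. In each round, starting with the first, apply 8 × 10⁶ yeast per well to six-well plates of decellularized matrix made by these endothelial cells. After two hours at 4°C, pan the unbound yeast on live cells. Record recovered over applied for both plates, and postpone picking until cells lead by a wide margin.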